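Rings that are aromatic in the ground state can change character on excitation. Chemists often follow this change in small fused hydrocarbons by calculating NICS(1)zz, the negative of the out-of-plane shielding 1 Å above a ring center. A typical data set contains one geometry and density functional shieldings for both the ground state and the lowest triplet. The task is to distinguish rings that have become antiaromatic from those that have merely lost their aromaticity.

The natural first attempt is to call every positive UB3LYP value antiaromatic. However, even nearly spin-pure triplets of small acenes come out approximately 10–30 ppm higher than with full π-space CASSCF, which blurs precisely this distinction. Wherever affordable, use CASSCF with gauge-including orbitals and all valence π electrons and orbitals active, treating values within a few ppm of zero as nonaromatic. Otherwise, compare UB3LYP with UHF, which tends to understate antiaromaticity. Shared labels are acceptable, and modest values flanking zero indicate probable nonaromaticity. Support for this rule is narrow, so confirm that isotropic NICS is also small.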